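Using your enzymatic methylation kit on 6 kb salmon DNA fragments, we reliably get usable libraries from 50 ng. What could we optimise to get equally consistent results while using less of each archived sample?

Denaturation and cleanup recovery are the best places to start, and 10 to 20 ng is a reasonable first target.

1. Denature in about 67% formamide at 80°C instead of 20% at 85°C. This should raise yield, probably because more long strands survive. Elute the protected DNA in 6.6 µL, add 13.4 µL formamide and heat for 10 minutes. APOBEC tolerates this in the 100 µL reaction without a cleanup. Confirm the gain on a split sample with equal PCR cycles.
2. Use low-bind tubes, avoid overdrying beads, and elute for 10 minutes at 37°C, since long fragments release slowly.
3. Keep conversion consistent with freshly diluted Fe(II) and immediate chilling after denaturation.
4. Add about one PCR cycle per halving of input, allowing at least six minutes for extension. Overcycling favours short fragments.
5. Compare 50, 25, 10 and 5 ng in triplicate, using expendable DNA of similar quality with lambda and pUC19 controls.

Choose the lowest input that preserves read length, unique coverage and methylation, since yield alone hides lost complexity. Keep degraded samples at 50 ng, as nicks reduce the number of amplifiable long strands.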